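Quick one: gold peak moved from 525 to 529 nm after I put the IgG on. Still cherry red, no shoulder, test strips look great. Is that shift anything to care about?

No, a 4 nm red shift is just what you'd expect when IgG binds, because protein raises the refractive index at the gold surface. Aggregation would show as broadening, a shoulder or a purple tinge. Carry on, and keep this spectrum as a reference for future batches.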